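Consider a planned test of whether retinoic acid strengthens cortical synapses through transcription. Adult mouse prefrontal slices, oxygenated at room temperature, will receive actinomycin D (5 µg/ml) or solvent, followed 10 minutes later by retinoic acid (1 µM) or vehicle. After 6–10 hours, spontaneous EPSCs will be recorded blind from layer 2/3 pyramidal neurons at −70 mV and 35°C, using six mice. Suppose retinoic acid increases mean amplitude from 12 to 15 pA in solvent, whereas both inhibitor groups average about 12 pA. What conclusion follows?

Let's begin with where the actinomycin test comes from. It was worked out largely in warm cultured cells, where the drug reaches nuclei quickly and the cells stay healthy during a short exposure. We have a thick adult slice at room temperature, a ten-minute head start and many hours of incubation, so we should check both access and health.

Slow penetration could let some transcription escape early on. But that would leave the retinoic acid effect standing, and here it disappears. Poor access would have complicated a failure to block, but it cannot readily explain this result.

Could the inhibitor simply be damaging the neurons? To conceal a 25% increase by general rundown, it should also lower amplitudes in the inhibitor-only group, and those remain at 12 pA. A detection threshold could hide some shrinkage, but we would then expect fewer events, which we can check in the same recordings alongside input resistance. With baseline amplitude preserved, gross toxicity is an unlikely explanation.

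Then we ask what needing transcription means. Retinoic acid can act through nuclear receptors, but it can also regulate local translation of existing messages. Over six to ten hours, actinomycin could deplete a short-lived transcript needed for that second route. Cooling slows such turnover, but doesn't exclude it. This limits how precisely we can name the mechanism, although either route would still depend on ongoing transcription.

So, provided the treatment-by-inhibitor interaction holds across the mice, we conclude that retinoic acid raises spontaneous EPSC amplitude by about 25% in these layer 2/3 neurons, and that the increase is blocked by actinomycin D, supporting a requirement for transcription. We haven't shown which genes are needed or that retinoic acid directly induces them, and we would need miniature EPSCs in tetrodotoxin to attribute the increase specifically to quantal size.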